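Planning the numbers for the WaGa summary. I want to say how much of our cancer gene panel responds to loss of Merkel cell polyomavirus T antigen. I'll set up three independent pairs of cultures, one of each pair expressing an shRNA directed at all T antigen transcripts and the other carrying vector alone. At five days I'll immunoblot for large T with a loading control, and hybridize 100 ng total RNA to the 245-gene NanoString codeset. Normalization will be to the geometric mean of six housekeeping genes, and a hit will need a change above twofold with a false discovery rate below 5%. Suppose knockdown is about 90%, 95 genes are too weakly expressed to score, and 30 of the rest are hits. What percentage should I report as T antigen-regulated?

I first need the right denominator. The 95 weakly expressed genes couldn't be scored, so I can't count them as unresponsive. That leaves 150 genes, of which 30 are hits.

Next I ask what separates the paired cultures besides T antigen. Only one expresses a hairpin, so off-target silencing won't cancel against empty vector. It would recur in all three pairs, and neither the false discovery rate nor the large T blot would expose it. How big is it likely to be? Seed-mediated repression touches many transcripts, but mostly by less than twofold. If, as a rough estimate, 1% of expressed genes crossed my threshold that way, I'd have one or two false hits, moving 20% to about 19%. I'd need ten or more to change the message. That is possible with an unusually bad hairpin, but unlikely, whereas WaGa cells depend on T antigen and a 90% knockdown should strongly affect the RB-E2F targets common on cancer panels.

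I also wonder about normalization, since arrested cells may contain less RNA and their housekeeping transcripts may shift. Equal RNA input and six reference genes give me relative expression, which is what I want here. The references would need to drift together substantially, perhaps 1.5-fold, to push many genes across the cutoff. That isn't my expectation, and I can check it in their counts after adjusting for the positive spike-ins.

I would report 20%, worded as "30 of 150 evaluable genes changed more than twofold at a false discovery rate below 5% after T antigen knockdown; 95 of the 245 panel genes were too weakly expressed to score." That figure includes indirect responses, such as those following growth arrest, and applies to this panel only. A second hairpin or a rescue would be needed before I leaned heavily on any individual gene.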